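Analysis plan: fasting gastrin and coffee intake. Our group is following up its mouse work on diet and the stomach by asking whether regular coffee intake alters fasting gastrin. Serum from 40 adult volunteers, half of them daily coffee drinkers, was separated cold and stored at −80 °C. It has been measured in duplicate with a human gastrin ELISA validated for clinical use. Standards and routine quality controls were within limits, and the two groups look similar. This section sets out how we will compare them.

The natural first choice is to compare the kit's readings directly, and we will do so. That choice is risky when a human kit is used on mouse serum, where it can miss real elevations and a null result needs support from mice known to have high gastrin. Our samples are human, so the assay is measuring the hormone it was validated for. We will calculate the fold change as exp(mean ln drinkers − mean ln non-drinkers), with a Welch confidence interval on the log scale, and report which effects that interval excludes.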